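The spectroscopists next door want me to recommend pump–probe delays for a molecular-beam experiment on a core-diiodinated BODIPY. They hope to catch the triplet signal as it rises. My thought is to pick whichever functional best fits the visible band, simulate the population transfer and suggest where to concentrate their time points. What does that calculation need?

Their delays depend on spin–orbit coupling, which comes chiefly from iodine (n,π*) and C–I σ* states. Fitting the visible band would reward B3LYP, yet in this dye it sets the charge-transfer (n,π*) states over 1 eV too low. I must compare both iodine families and the bright states with ADC(2), pairing them by character. Tamm–Dancoff BHLYP largely repairs the (n,π*) energies, though better rates aren't established. I'll run it with D3 dispersion over S0–S6 and T1–T10, then recommend a broad logarithmic delay scan around the predicted rise.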